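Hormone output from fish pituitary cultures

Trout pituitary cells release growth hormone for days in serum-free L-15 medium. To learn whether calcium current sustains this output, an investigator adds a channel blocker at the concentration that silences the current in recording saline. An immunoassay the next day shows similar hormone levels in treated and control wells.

This result is inconclusive because the channels may have remained unblocked. Even serum-free medium can weaken a blocker within minutes, although this must be checked for each drug and medium. Incubate a concentration series in L-15 for 15 minutes, and with cells for the whole assay. Apply these samples to voltage-clamped cells alongside fresh saline solutions and drug-free medium. Calculate percentage block as 100 × (1 − treated current / untreated current). Measure hormone output at doses reaching strong, lasting block, adding specificity controls if the dose rises. Only then does unchanged secretion count against the current.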